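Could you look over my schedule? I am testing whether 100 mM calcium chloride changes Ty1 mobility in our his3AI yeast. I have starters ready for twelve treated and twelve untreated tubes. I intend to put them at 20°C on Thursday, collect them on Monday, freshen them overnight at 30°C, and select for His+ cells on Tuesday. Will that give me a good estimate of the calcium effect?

That schedule could hide the effect. His+ frequency does not simply accumulate: by early stationary phase, apparent rates can be around sixfold below mid-exponential values, and freshening lowers the frequency further as cells divide. Treated and untreated tubes need not suffer equally.

Start at 5,000 cells/mL and collect each group after eleven doublings at 20°C, near 10⁷ cells/mL, checking that growth is still exponential. Allow about two days, or longer if calcium slows growth. Plate straight onto histidine-free and rich agar, skipping the overnight step, and compare dilution-corrected His+ counts per viable cell.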